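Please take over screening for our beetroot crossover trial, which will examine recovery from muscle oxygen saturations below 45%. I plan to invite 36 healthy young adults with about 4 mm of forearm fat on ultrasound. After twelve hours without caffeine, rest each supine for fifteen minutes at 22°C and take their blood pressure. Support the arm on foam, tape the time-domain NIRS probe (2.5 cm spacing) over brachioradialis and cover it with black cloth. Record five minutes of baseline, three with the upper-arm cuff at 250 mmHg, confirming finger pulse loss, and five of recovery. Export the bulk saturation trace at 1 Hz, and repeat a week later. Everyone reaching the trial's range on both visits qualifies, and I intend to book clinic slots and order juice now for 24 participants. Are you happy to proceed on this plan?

The number deciding eligibility is a bulk optical saturation, so I start with what the light passes through. At 2.5 cm spacing it samples skin, about 4 mm of fat and the muscle beneath. Time-domain measurement separates absorption from scattering, but a bulk fit still blends those layers. Fat consumes little oxygen, so it can soften the apparent fall, although a layer this thin should leave substantial muscle signal.

Incomplete occlusion seems unlikely with 250 mmHg and confirmed pulse loss. The cloth and foam address stray light and movement, while rest, controlled temperature and caffeine withdrawal should steady the baseline. I see no reason to alter those steps.

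My real concern is how far resting muscle can desaturate in three minutes. As a rough estimate, I would expect a baseline of 65 to 70% and a bulk decline of four to eight percentage points per minute. That puts the final value somewhere between the low forties and high fifties, with a typical participant near 50%. A technically perfect test could therefore leave most volunteers above 45%, simply because the cuff was released too soon. Their traces would still show a clean fall and rebound, so nothing would look faulty.

You need two thirds of the 36 to qualify twice, before any withdrawals. People near the threshold may pass once and fail once, while those passing both visits may disproportionately have thinner overlying tissue or higher resting oxygen consumption. Inviting more people would not correct the weak stimulus.

I think there is a substantial risk of falling well short of 24, though my estimates cannot give the actual yield. I would proceed with two changes. First, extend occlusion to five minutes in both screening and the trial, subject to ethical approval, and check in the first few volunteers that this instrument reads comfortably below 45%. Second, hold the clinic bookings and juice order until repeat visits show that enough people will qualify.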